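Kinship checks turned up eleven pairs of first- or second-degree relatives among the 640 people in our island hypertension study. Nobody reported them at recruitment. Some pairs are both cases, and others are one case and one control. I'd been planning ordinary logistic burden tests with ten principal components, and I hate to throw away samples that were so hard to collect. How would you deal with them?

Keep them all and switch to a logistic mixed model with a genetic relationship matrix. Ten principal components handle broad ancestry but not close kinship, and an island sample probably also contains many distant relatives. The mixed model accounts for both, whether a pair is concordant or discordant.

First confirm that the pairs are real. Contamination can inflate kinship estimates, so check heterozygosity and contamination scores, especially for anyone appearing in several pairs. In KING, expect kinship near 0.25 for first-degree and 0.125 for second-degree relatives, with almost no opposite homozygotes between parent and child.

I'd use GMMAT, whose SMMAT function gives burden, SKAT and combined tests. Build the matrix from LD-pruned autosomal variants above about 5% frequency, and keep it dense, which is easy with 640 people. Include age, sex and your principal components, calculated with PC-AiR or by projecting relatives onto the unrelated set so that families don't drive the axes. SAIGE-GENE+ is the better choice if cases and controls are markedly unbalanced. Either way, inspect the QQ plot and be wary of genes with fewer than about ten minor alleles in total.

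As a sensitivity check, drop one person per pair and run your original logistic tests. Keep the case in discordant pairs and the better-sequenced sample otherwise. That removes at most eleven people, under 2% of the study, so it is also a perfectly defensible fallback if the mixed model won't converge. Use Firth regression when carriers are few.

For each top gene, look at who carries the variants. Two affected siblings sharing a rare allele are not independent observations, and a genome-wide matrix corrects imperfectly for very rare shared variants, so see whether the signal survives without one of them. Since participants may not know about these relationships, report them only in aggregate.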